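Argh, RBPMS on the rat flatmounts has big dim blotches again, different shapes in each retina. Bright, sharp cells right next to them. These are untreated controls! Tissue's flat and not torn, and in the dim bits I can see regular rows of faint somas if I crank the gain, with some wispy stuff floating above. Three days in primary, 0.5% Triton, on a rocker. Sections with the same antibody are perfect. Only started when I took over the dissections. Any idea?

That sounds like leftover vitreous blocking the antibody. The wisps and the change of dissector both fit, and the faint somas suggest the cells are fine.

- Peel the gel off under PBS before blocking, using side lighting against black, until a brush stops dragging. Watching your predecessor do one would help.
- If it clings, try hyaluronidase on a spare, around 0.5 mg/ml for 20 to 30 minutes at 37°C.
- To confirm, clean just half a retina thoroughly and stain as usual. If blotches persist without wisps, check for forceps damage with DAPI and make sure the tissue stays submerged and moves freely.

You can probably rescue these by unmounting, peeling and repeating both antibodies. Until then, don't count the dim patches, as they'll mimic cell loss.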